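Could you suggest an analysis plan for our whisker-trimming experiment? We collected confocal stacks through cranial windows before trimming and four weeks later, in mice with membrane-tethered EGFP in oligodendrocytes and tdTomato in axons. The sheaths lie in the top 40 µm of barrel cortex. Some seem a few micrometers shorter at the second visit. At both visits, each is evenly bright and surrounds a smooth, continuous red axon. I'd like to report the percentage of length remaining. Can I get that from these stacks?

Use the confocal stacks you have, and measure each sheath from end to end in the usual way.

Confocal lengths become doubtful after axon loss, when a sheath can turn into bright pieces connected by membrane too dim to register. That situation calls for two-photon excitation, because subtracting the apparent gaps probably exaggerates loss. Your sheaths still surround intact axons, however, and they are uniformly bright and close to the surface. Confocal imaging suits them well, so there is no reason to collect new data.

1. Select sheaths that lie roughly parallel to the pia and have both ends inside the imaged volume. Make the selection from the first visit, so that you do not favor those that changed.
2. Confirm the spatial calibration of both stacks, and code the files so that the person tracing does not know which mice were trimmed.
3. Trace each baseline sheath on a projection of about eight slices, and save the trace.
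4. Align it with the four-week stack using nearby cell bodies and other stable structures. Check that you have the same sheath on the same axon.
5. Trace the later sheath, confirming each tip in individual slices so that the edge of the projection does not clip it.
6. Calculate percent remaining as 100 × four-week length / baseline length. A sheath that has extended will score above 100.
7. Retrace a subset without looking at your first answers. Since the changes are only a few micrometers, you need to know how much your own tracing varies.
8. Summarize the values by mouse, and compare them with untrimmed animals imaged over the same interval before attributing any change to trimming.

Where a tip has moved inward by clearly more than your measurement variability, you can report it as real sheath shortening.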